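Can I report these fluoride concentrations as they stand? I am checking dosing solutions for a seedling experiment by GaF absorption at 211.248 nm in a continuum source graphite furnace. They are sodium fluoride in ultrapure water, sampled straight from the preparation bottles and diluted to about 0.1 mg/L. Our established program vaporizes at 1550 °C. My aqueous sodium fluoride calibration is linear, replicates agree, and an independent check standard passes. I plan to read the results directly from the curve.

Your samples contain only sodium fluoride and water, just like your standards, so direct calibration with your existing program is appropriate.

A setting of 1550 °C would deserve attention in extracts containing calcium or phosphate. Toward 1600 °C, calcium can lower recovery by roughly a fifth, probably by capturing fluorine as CaF, and phosphate's overlapping absorption becomes stronger. For those samples, you would heat only enough to form GaF efficiently, usually to about 1300 °C. Your bottles supply neither interferent. Any sensitivity lost at the higher temperature is lost equally by samples and standards, so it cancels.

Finish the job in the usual way:

1. Keep the gallium dose, modifiers, injection volume and furnace program identical for all solutions. Pyrolysis near 500 °C is suitable, since losses become substantial above 700 °C.
2. Look for the gallium line near 211.20 nm to confirm that the reagent is in excess.
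3. Measure reagent blanks, including one after the highest standard to detect carryover. Even very pure gallium salt can contribute around 0.03 mg/L fluoride, which matters at your concentration.
4. Plot blank-corrected integrated absorbance against concentration, keeping within the linear range, which extends to roughly 0.4 mg/L.
5. Calculate c = (A_sample − A_blank)/slope and multiply by the dilution factor. State clearly that the result is expressed as fluoride, since the mass concentration of sodium fluoride is a different number.
6. Confirm that the check standard still passes at the end of the sequence, then report the means and their spread.

You have no matrix mismatch for standard addition to correct, and no reason to redevelop the temperature program. If these routine checks are already satisfied, report the values you have.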